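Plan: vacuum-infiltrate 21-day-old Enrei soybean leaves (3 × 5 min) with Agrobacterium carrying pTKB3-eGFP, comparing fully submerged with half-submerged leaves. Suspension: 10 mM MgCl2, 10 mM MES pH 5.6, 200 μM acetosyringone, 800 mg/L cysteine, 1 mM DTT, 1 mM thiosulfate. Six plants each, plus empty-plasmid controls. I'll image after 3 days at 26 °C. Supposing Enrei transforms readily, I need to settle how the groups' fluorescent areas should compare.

The suspension is rich in additives: acetosyringone induces the vir genes, while cysteine, DTT and thiosulfate limit browning and cell death. Could these give widespread expression without the vacuum doing the work? That would require bacteria to reach the mesophyll unaided, and none of these compounds carries liquid through soybean's hairy, water-repellent surface. They help bacteria that are already inside. Both groups also receive the same suspension, so it cannot explain a difference between them.

Coverage depends on air being drawn out of the leaf and suspension replacing it when pressure returns. Submerged tissue can fill with liquid, whereas exposed tissue refills with air. Agrobacterium and the expression it produces spread very little in three days.

Fully submerged leaves should therefore fluoresce over most of the blade. Half-submerged leaves should fluoresce mainly below the liquid line, giving roughly half the area, or less if air entering through the exposed part weakens infiltration. I'll score the percentage of leaf area above the empty-plasmid background, with each plant as one replicate.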